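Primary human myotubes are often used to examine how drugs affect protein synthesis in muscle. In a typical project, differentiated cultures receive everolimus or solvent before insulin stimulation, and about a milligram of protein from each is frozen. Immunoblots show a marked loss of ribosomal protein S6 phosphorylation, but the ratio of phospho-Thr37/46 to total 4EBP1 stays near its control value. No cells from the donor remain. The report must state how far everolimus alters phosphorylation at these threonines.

Thr37 and Thr46 lie on one tryptic peptide, and the usual antibodies recognise it with either one phosphate or two. Partial dephosphorylation therefore turns one detectable species into another. The doubly modified protein could decline severalfold while accumulation of the singly modified protein keeps the band dark. Normalising to total 4EBP1 cannot reveal this exchange.

That broad recognition does, however, let the blotting antibody collect both species for mass spectrometry. Because these lysates are unlabelled, each species needs a synthetic isotopic reference.

Begin by confirming that digestion spares the epitope and listing the expected masses, allowing for missed cleavages and 79.97 Da for each phosphate. Obtain heavy versions of the single form, the double form and an unmodified 4EBP1 peptide. Take 150 µg of each lysate through denaturation, reduction, alkylation and trypsin digestion. Spike all digests identically and clean them up on C18.

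Next, rotate them overnight at 4°C with magnetic beads bearing the covalently attached phospho-antibody. A second set of beads, directed against the unmodified peptide, reports abundance. Rinse successively in PBS, 10 mM ammonium bicarbonate and water. Release the peptides onto a MALDI plate using CHCA in 50% acetonitrile with 0.4% trifluoroacetic acid, keeping the spots compact. Verify the peaks by MS/MS, then measure each beside its heavy partner in the more sensitive linear mode.

With R as endogenous intensity divided by standard intensity, calculate for each species:

Corrected change = (R with everolimus ÷ R with solvent) ÷ total 4EBP1 fold change

Keep the two answers apart, since summing the species recreates the blot's ambiguity. Compensation has been documented only in limited conditions and may not occur in muscle, so judge each change against repeated captures. These ratios describe relative change and do not measure occupancy. Mass alone also cannot say which threonine carries a single phosphate.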